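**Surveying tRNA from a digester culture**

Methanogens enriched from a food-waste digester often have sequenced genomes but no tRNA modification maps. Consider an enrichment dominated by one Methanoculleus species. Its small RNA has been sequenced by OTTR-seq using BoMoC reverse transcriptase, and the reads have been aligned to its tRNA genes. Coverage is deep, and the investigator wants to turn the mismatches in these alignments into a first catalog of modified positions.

The most consequential choice is to let the rate cutoff depend on the reference base. G and C have higher background than A and U, often above 5%, and they make up most of a GC-rich tRNA. A flat 5% rule therefore admits many doubtful sites. Even base-specific testing lets these through, because deep coverage makes the noisier unmodified positions significant. Replicates reproduce the same systematic errors.

1. Set precursor reads aside. For each mature position, calculate k/n, where k is the non-reference count and n is the coverage.
2. Group positions by reference base, and take each group's 75th percentile rate as its background t.
3. Compute p = BetaCDF(t; k + 1, n − k + 1) for every site, and adjust by the Benjamini–Hochberg procedure.
4. Among sites with adjusted p < 0.05, assign high confidence to **G or C above 10%, and A or U above 5%**.
5. Place the remaining significant sites in a moderate-confidence table, which will contain both noise and real but weak signals.
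6. Remove recurring shadow signals next to strong modifications or in short repeats, using tRNAs with known maps to learn the patterns. Do not reject on adjacency alone, since m¹I57 and m¹A58 can occur together.

These cutoffs are empirical and have no independently measured error rate. To check them in a new organism, plot each base's rates on a log scale, distinguishing known modification positions from the rest. Raise a cutoff if much of the background lies above it. Scattered G/C calls just over the line suggest noise. Confirm that expected strong signals, such as m²₂G26 and m¹G37, are recovered, and compare the mismatch mix at borderline sites with that of the known modification in a relative.

Rates rarely identify chemistry, so report calls at G6 and G26 simply as modified G. Pseudouridine, dihydrouridine and ribose methylations largely escape detection, so the catalog will be incomplete.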